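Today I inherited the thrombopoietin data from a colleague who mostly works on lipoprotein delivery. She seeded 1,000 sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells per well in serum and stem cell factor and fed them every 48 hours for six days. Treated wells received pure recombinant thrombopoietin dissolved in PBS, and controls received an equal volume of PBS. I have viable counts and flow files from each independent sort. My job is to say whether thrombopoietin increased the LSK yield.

Nanodisks made of apoA-I and phospholipid can raise both total and LSK counts in this kind of culture even when they carry nothing. They can do so without detectable β-catenin stabilization, and despite HDL's suppression of progenitors in fat-fed mice or LDL-stimulated cultures. The evidence is narrow, but whenever a protein arrives on disks, I would want matched empty disks to measure how much of the gain belongs to the carrier.

What actually went into these wells? The thrombopoietin was simply dissolved in PBS, with no apoA-I, phospholipid or detergent. The serum contains lipoproteins, but both arms had the same medium. The cytokine is the only difference, so PBS is the right control and I can do the ordinary analysis.

1. I'll apply the same gates to both arms, selecting single viable cells, then lineage-negative cells, then those positive for both Sca-1 and c-Kit.
2. I'll express LSK cells as a fraction of all viable cells and multiply that by each well's viable count. Using the fraction of the lineage-negative gate would inflate the answer.
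3. I'll average replicate wells within each sort, since the sort is my independent unit.
4. Within each sort, I'll divide the thrombopoietin value by the PBS value, once for total cells and once for LSK cells.
5. I'll run a paired comparison on the log counts across sorts and give each geometric mean ratio with its confidence interval.
6. I'll show both absolute counts, because the LSK percentage can fall while the LSK number rises.

If the LSK ratio is convincingly above one, I can attribute the gain to adding thrombopoietin under these conditions. No further control arm is needed. I'll describe the outcome as a yield of cells with the LSK surface phenotype, since a claim about functional stem cells would take transplantation.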